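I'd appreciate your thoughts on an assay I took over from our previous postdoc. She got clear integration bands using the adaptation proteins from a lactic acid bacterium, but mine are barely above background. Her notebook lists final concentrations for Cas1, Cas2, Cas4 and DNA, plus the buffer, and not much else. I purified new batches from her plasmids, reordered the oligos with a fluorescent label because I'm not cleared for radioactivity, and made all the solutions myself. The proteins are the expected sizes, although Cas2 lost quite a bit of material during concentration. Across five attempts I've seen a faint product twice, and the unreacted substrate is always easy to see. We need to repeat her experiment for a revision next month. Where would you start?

I'd start with Cas2. Those losses suggest aggregation, so you may have much less active Cas1–Cas2 than you think. Spin it hard, remeasure the supernatant and check complex formation by gel filtration. If it's poor, repurify in 300 to 500 mM salt with 10% glycerol, and keep it dilute or concentrate it with Cas1. Preincubate the pair on ice for 30 minutes and keep final reaction salt around 50 to 100 mM.

Next comes the label. A 3′ dye blocks integration of that strand, and a 5′ dye can interfere, so check your order and move it internally if needed. Fluorescence is also less sensitive than radioactivity, and a strong substrate band doesn't mean you could see 1% conversion.

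Third is the reaction setup. Use fresh DTT and metal solutions, compare magnesium with manganese, and confirm annealing on a native gel. Cas4 should usually be yellow-brown, and a pre-trimmed prespacer lets you bypass it. If only the pre-trimmed one integrates, compare mixing everything together with giving Cas4 30 minutes alone with the prespacer first. Cas1 can block trimming with separately purified type V-A proteins but is needed for it in some type I systems, so yours could go either way.

The quickest test is labelled versus unlabelled prespacer across a Cas2 titration, read by junction PCR with a no-protein control. Swap in her old proteins individually if any survive. Ask her now about tag removal, order of addition, incubation and whether her concentrations meant monomers or complexes.

If it's still faint in two weeks, have a cleared colleague run your proteins with radiolabelled substrate.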